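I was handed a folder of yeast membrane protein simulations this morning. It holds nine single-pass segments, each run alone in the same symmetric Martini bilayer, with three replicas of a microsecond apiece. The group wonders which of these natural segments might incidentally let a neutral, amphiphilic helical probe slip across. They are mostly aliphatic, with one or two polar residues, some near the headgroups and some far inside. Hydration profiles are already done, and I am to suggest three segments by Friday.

Sorting those profiles would be quick, but the polar residues lie at different depths. I would mostly be selecting the partly buried ones, which attract the most water. A residue at the midplane can help more by depleting the surrounding tails, and it would look unremarkable in this folder.

So I need a matching polyleucine run and a tail count. Once I have confirmed that each segment stays transmembrane, I will average tail beads inside a radius of 2.0 nm and within ±0.5 nm of the center. The largest shortfall from polyleucine ranks first. Extra water, inside 2.5 nm and ±2.0 nm, will settle near ties, with leaflets inspected separately for off-center residues. I will plot both against depth. If the replica errors swamp the gaps, the deeper residue wins.

Natural segments also differ in aromatics and in how compact their polar patches are, and neither count sees attraction to the probe. With other labs getting mixed results too, my list is provisional. Whoever uses it should check crossing free energies for my three against the wettest segment.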